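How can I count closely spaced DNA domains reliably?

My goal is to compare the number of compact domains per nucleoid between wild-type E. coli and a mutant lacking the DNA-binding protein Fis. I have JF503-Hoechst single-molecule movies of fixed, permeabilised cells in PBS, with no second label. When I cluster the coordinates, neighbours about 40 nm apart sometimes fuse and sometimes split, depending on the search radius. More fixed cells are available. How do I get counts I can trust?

Every coordinate comes from a briefly bound dye, and its photon count limits its precision. Dim events smear neighbouring domains together, which no search radius undoes. Reacquire both strains in newly made 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, setting pH 8.0 afterwards. Although blinking needs no additive here, this recipe roughly doubles the effective signal over PBS, and the thiol barely alters event duration. The reason remains uncertain, so check brightness, precision and duration on the same cells in both solutions. Then merge consecutive localisations and recluster both strains identically.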